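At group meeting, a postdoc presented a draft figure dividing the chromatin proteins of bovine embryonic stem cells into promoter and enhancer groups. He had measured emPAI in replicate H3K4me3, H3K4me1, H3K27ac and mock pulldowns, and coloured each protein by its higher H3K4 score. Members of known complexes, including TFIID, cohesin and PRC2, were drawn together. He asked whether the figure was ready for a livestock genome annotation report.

Before anything else, he should find every PRC1 and PRC2 subunit by name and give it a third colour meaning "unreliable assignment". This includes accessory subunits such as JARID2 and MTF2, and it applies even to those currently in the promoter group. Any in the enhancer group should be described as possibly bound around repressed promoters.

The reason is that a pulldown knows nothing about gene annotation. It registers the marks along all the chromatin that a protein covers. Polycomb complexes cover wide stretches around weakly active promoters, with similarly low H3K4me3 and H3K4me1. Their scores should therefore be close, and PRC2 tends to slip onto the enhancer side. A whole complex in one colour looks persuasive, but its subunits share the same fragments and hence the same error, as do replicates.

The table behind the figure should contain mean emPAI values for proteins at least fivefold above mock. He can keep the higher score as a provisional assignment, provided that he prints the H3K4me3/H3K4me1 ratio too. Near ties outside Polycomb should be shown as ambiguous, without a claim that they occupy both elements.

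His H3K27ac data can supply a rough activity ranking, calculated as emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)]. He should restrict it to proteins scoring about 0.1 or more. Low activity beside a near tie would suggest repressed promoters without establishing them.

Finally, the pattern rests on limited mouse evidence and supplies no cutoff for cattle. Wherever matching ChIP-seq is available, he should bin the signal, correlate it with each mark, and examine both marks across entire domains and several kilobases beyond. The margins of the mistaken assignments will show how wide to make the ambiguous zone. The legend should give accuracy for each group, both with and without Polycomb, and note that enhancer proteins often bind promoters as well.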